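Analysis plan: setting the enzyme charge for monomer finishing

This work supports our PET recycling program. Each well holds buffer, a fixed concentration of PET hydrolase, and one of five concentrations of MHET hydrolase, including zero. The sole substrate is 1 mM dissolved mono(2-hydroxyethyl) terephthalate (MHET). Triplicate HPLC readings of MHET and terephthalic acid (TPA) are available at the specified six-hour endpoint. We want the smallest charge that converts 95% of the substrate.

A standard endpoint analysis is appropriate. With solid PET, free MHET hydrolase can impede depolymerization early and relieve inhibition only later, making the best dose depend on sampling time. Evidence for that is mixed, so any later work on plastic should check it with a time course. These wells contain only dissolved substrate, so no polymer breakdown can be impeded.

We will calculate TPA/(TPA + MHET) in moles, plot the means with confidence intervals against dose, and select the smallest charge whose lower limit reaches 95%.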